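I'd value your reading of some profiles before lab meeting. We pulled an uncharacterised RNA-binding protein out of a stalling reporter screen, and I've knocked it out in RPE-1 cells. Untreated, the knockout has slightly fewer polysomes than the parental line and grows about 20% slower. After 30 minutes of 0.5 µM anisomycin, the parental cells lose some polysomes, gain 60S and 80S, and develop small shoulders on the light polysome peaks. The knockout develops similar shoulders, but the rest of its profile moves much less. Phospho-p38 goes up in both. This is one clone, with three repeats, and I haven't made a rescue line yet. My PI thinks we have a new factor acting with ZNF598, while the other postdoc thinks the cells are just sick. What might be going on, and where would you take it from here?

My best bet is that the knockout has fewer collisions to deal with because it loads fewer ribosomes per message, though a real role in disassembly remains quite possible. Losing ZNF598 blunts the shift from polysomes into 60S and 80S, so your similar pattern is worth pursuing. It could also reflect a difference in initiation through eIF2α phosphorylation, or a quirk of one clone.

The shoulders are probably halfmers, polysomes carrying an extra 40S. Anisomycin can produce these even without ZNF598, so their persistence doesn't count against your PI's idea, and I wouldn't score them as splitting. Phospho-p38 suggests that ZAKα senses stress in both lines, but it needs no ZNF598 and may be saturated.

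I'd start a lentiviral rescue now and test fresh knockout pools with two independent guides. Meanwhile, treat parental, knockout and ZNF598-depleted cells with 0, 0.1, 0.5 and 2 µM anisomycin for 15 minutes. Blot for eS10 and uS10 ubiquitination, with 10 to 20 mM NEM in the lysis buffer, plus ZNF598 and phospho-eIF2α. Then compare RNase-resistant disomes on gradients at the best dose, with undigested samples to check how much of the shift needs ZNF598 in RPE-1.

Fewer disomes and less ubiquitination would favour lower ribosome loading. Plentiful disomes with poor ubiquitination would place your protein at or before ZNF598, whereas persistent, ubiquitinated disomes would point downstream, towards ASCC3.

The best test of the postdoc's idea is to turn down initiation in parental cells with a little Torin 1 until their polysomes match the knockout, then add anisomycin. If that reproduces the blunting, lower translation is enough to explain it. Also repeat the gradient with 200 nM ISRIB to see whether the difference depends on the integrated stress response. If the phenotype survives these tests and rescues, compare single and double knockouts with ZNF598 on your reporter.

For lab meeting, show the polysome, 60S and 80S fractions for each repeat as changes from each line's untreated values, and call it a candidate with a blunted anisomycin response and no established link to ZNF598 yet.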